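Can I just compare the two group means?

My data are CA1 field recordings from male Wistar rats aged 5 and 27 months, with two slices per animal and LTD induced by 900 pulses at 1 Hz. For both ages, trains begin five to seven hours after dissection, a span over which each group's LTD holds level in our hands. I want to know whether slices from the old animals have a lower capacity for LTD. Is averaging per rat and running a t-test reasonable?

Yes. Such comparisons mislead when trains are delivered in the first few hours after slicing, while LTD is still developing and aged tissue is behind. Yours start at five to seven hours with both groups already level, so that lag is not an issue and you need no extra recordings. Express each slice's LTD as the percentage drop from baseline slope at 30–40 minutes after the train, average the two slices per rat, and run your t-test. Give the difference with a confidence interval, state the timing, and read it as a comparison of capacity in slices.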